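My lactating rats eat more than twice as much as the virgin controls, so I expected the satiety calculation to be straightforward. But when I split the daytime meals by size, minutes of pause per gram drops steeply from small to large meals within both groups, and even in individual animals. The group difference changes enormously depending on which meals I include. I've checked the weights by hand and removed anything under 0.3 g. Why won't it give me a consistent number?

The likeliest problem is the ratio itself. Minutes per gram is only constant if the pause is proportional to meal size, but rats have a baseline pause and often eat before the gut empties. Eating 1 g on top of 2 g gives the same fullness as 3 g from empty, yet triples the score for the same pause. Your group difference therefore shifts with the meal sizes included.

Instead, estimate fullness after every meal, day and night, starting from zero after a long pause:

fullness = max(0, √(previous fullness) − k × pause/2)² + grams eaten

Choose one k that best predicts held-out control pauses, and repeat at 0.5 and 1.5 times it. Model the following pause against fullness, group and their interaction, with time of day as a covariate and rat as a random effect. Check the fit on a plot, then report slopes and predicted pauses at fullness both groups reach. If fullness barely overlaps, report meal size and interval separately. Lactation may change emptying, so measure that before claiming altered sensitivity to fullness.

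Two other things could contribute:

- Your meal definition may split or merge meals, which a 0.3 g cutoff won't fix. Choose the minimum gap from the trough in the log interval distribution, and check that conclusions hold at 5, 10 and 20 minutes.
- Nursing keeps dams from the feeder regardless of hunger. A day of video will show whether long pauses are spent on the litter.

Analyse the dark phase too, separately, since virgins eat few daytime meals and lactation shifts more feeding into the light.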